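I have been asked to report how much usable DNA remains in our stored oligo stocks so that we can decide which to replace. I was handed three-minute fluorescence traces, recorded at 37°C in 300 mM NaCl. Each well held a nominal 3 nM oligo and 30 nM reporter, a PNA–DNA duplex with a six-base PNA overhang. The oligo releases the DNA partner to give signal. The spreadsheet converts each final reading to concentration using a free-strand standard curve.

The overhang is PNA, so those final readings are unlikely to be endpoints, and I could condemn good stocks. Three minutes suits all-DNA displacement. With PNA, rates keep rising through ten toehold bases and only approach 10⁵ M⁻¹s⁻¹.

I will remeasure with a ten-base overhang complementary to the oligo. At 30 nM reporter, t90 ≈ 2.3/(kR) gives 13 minutes at best, or 43 minutes at 3 × 10⁴ M⁻¹s⁻¹. Since sequences differ, I will follow fresh oligo for two hours, verify its plateau against an annealed control, and then choose the reading time for the stocks.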